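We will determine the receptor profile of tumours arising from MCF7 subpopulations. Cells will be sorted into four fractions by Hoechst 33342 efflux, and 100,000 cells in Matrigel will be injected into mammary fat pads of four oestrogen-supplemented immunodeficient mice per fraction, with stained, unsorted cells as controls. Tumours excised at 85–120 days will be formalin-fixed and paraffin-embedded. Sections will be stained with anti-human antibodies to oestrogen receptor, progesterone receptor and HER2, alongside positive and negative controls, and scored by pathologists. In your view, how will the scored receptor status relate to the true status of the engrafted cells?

The scored status should closely match the true status of the human cancer cells in each tumour. For MCF7 in oestrogen-supplemented mice, the expected profile is oestrogen receptor positive, progesterone receptor positive with more variable staining, and HER2 negative, usually scoring 0 or 1+. A fraction that really produced receptor-negative tumours should be recognised as such.

Because the tumours grow in a mammary fat pad, one might wonder whether trapped mouse epithelium could fail to stain and be read as cancer that had lost its receptors. For that to change a score, host epithelium would have to make up much of the scored area and also pass for carcinoma. Neither is likely. After 85–120 days, an established MCF7 tumour consists of sheets and nests of large, atypical human cells. Residual mouse ducts are sparse, orderly structures with small, bland nuclei and a myoepithelial layer, and pathologists routinely exclude such benign elements when scoring.

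The scoring thresholds also leave a wide margin. Hormone receptors are conventionally called positive when at least 1% of tumour nuclei stain. As a rough illustration, if 80% of the cancer cells stained and one in twenty counted cells was actually an unstained mouse cell, the score would fall only to 76%. Such a small admixture would not hide HER2 overexpression either, and similar host tissue is present in every group.

The rest of the design supports a faithful reading. Formalin-fixed paraffin sections are the standard material for these assays, the positive and negative controls will reveal failed or nonspecific staining, and oestrogen supplementation supports both tumour growth and progesterone receptor expression. The stained, unsorted cells provide a baseline with the same dye exposure. The scores can therefore be taken as the receptor profile, at excision, of the tumours formed by each fraction.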